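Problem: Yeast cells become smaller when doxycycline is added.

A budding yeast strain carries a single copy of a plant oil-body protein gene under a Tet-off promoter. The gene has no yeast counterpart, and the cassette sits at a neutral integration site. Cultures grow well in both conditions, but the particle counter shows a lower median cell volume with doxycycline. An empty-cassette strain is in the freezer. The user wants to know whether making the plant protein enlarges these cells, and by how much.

Compare the same strain with and without doxycycline, using cultures split from one starter. That comparison answers the question being asked.

It can mislead when a regulatable promoter has replaced the promoter of a cell's own gene. The untreated strain may then be partly defective despite normal growth and transcript level, so repression reveals only part of the gene's role. Such a strain has to be measured against wild type and a native-promoter add-back. Here, however, the gene comes from a plant and was added at a neutral site. No yeast gene has lost its regulation or an allele, and an add-back would have nothing to restore.

1. Start several cultures from separate colonies, including an independent transformant. Split each one, giving doxycycline to one half and solvent to the other.

2. Treat the empty-cassette strain identically to see whether the drug itself changes cell size.

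3. Keep all cultures in exponential growth long enough for existing protein to be degraded or diluted. Confirm its loss by immunoblot.

4. Harvest at matched densities, sonicate briefly to separate clumps, and measure median volume with the same counter settings throughout.

5. For each pair, divide the untreated volume by the treated volume. If the corresponding ratio for the empty-cassette strain differs from 1, divide by that ratio as well.

6. Average the logarithms of the ratios, calculate a confidence interval, and convert back. Count independent cultures as the replicates, however many cells passed through the counter.

If the interval lies above 1, report that expressing the plant protein enlarges this strain by the estimated factor. If some protein remains under doxycycline, describe the result as a comparison of high and low expression.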